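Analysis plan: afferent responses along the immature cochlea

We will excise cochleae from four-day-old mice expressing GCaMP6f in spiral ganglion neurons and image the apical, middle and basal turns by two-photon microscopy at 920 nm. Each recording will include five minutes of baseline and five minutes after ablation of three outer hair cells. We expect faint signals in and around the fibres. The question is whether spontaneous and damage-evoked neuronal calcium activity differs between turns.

Before comparing turns, we will measure how much the tissue brightens without GCaMP. Such brightening occurs in all turns before hearing onset, both spontaneously and after damage. The damage response lasts about a minute, much like averaged GCaMP responses, so we cannot filter it out by duration.

About three indicator-free pups of the same age will each receive several ablations, covering the three turns. Power, gain, lesion settings and event detection will match the main experiment. We will compare raw fluorescence changes between the groups in both recording periods, and repeat this check if the optics, age or preparation change.

Expression will be confirmed by GFP immunostaining. Fibres and diffuse patches will be outlined separately on standard-deviation projections, without assuming that this clears intrinsic light from the fibre traces.

If indicator-free brightening is negligible, we will compare turns as usual. If it is appreciable, every turn and condition will have its own indicator-free recordings, and only the clear excess in verified expressing fibres will be scored as calcium.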